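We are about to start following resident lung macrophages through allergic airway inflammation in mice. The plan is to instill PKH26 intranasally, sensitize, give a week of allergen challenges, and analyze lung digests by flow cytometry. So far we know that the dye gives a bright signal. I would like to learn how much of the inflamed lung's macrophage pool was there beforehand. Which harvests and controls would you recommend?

People usually verify labeling at the beginning and end, which misses dye that dendritic cells can carry temporarily in between. Negative monocytes and granulocytes cannot exclude this.

Sample three or four labeled, allergen-exposed mice a day after the first challenge and again around the last, as the best timing remains uncertain. Include labeled saline and undyed allergen controls. Distinguish dendritic cells with CD64 and MerTK, then compare labeled counts and fractions. If they are positive, retest your conclusions with tighter macrophage gates. Quantify early interstitial macrophage labeling as a baseline, since it need not indicate failed delivery.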